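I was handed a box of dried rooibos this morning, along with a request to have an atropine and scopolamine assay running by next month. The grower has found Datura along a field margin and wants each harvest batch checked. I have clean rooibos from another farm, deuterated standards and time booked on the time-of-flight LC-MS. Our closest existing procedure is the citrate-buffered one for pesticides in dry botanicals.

That procedure starts by rehydrating the sample, so I need to ask where my analytes would end up. The buffer sits at pH 5 to 5.5, and the pKa values are roughly 9.8 for atropine and 7.6 for scopolamine. From 1/(1 + 10^(pKa − pH)), the free base is under 1% for each. I would be making an aqueous phase well suited to those cations and then throwing it away. That is the likely reason wetting gives much weaker peaks with spiked tea. My default will be no water and a long shake.

I'll dose 2.5 g of dry, milled rooibos with the deuterated standards and add 20 mL of neat acetonitrile. It gets one minute of vortexing and 30 minutes of shaking, which I shouldn't trim, since shaking helps both compounds. Then I'll add about 1.6 g of the 4:1:1:0.5 blend of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate. After another minute of vortexing, it spins for five minutes at about 3,600 × g.

For cleanup, 6 mL goes onto 150 mg of primary secondary amine with 900 mg of magnesium sulfate and is mixed and centrifuged. I'll dry 5 mL under nitrogen at 40 °C, dissolve the residue in 250 µL of methanol and filter it.

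How far can I trust this for rooibos? It has little replication behind it and is validated only for green tea. I need wet and dry sets with identical acetonitrile volumes, each including clean material spiked beforehand (A), extract spiked afterward (B) and an equivalent standard in solvent (C). Raw A/B tells me what survives preparation, and B/C under one flags suppression. Ratios to the deuterated compounds could flatter both sets, so I won't decide from them. Water goes back in only if the raw areas argue for it.

Actual Datura fragments could also be harder to extract than my spikes. I'll order contaminated reference material and check my result against an acidified aqueous methanol extract.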